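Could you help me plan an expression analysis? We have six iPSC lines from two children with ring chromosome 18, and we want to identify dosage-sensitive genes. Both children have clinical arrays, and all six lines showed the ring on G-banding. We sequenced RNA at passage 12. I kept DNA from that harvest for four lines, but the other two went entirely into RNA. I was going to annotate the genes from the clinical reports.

Array those four DNA samples before annotating anything. Rings can break and rearrange as iPSCs divide while still looking like rings on banding, so the clinical reports may no longer describe your cultures.

Use a platform with SNP probes and compare each line with its donor. Turn each segment's log2 ratio L into copies with C = 2 × 2^L, calibrating against known regions. Assign one or two copies only where the value fits within noise, model intermediate values continuously, and list gains separately. Two copies with chromosome-wide homozygosity indicate that a duplicated normal 18 has replaced the ring. Check for trisomies elsewhere, and trust the matched array over banding for bulk dosage.

The other two lines can have only provisional labels, however stable their siblings prove. Look for runs of reduced expression with allelic imbalance at donor-heterozygous SNPs. If a fraction f of cells has lost a segment, the expected ring allele fraction is (1 − f)/(2 − f). This fallback is unvalidated, so try it on your arrayed lines first, and keep expression-derived labels out of the dosage test.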